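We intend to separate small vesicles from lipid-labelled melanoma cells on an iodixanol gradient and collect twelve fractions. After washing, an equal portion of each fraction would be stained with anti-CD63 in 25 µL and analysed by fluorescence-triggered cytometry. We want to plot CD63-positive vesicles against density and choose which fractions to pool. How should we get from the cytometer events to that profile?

Each point is a product: detected positives = labelled vesicles in the fraction × proportion carrying CD63 × probability of detecting a carrier. The profile is faithful only if that probability stays constant.

For some melanoma vesicles, with one antibody at least, it varies. In 25 µL, the positive percentage is lower with 1 × 10^7 vesicles than with 2.5 × 10^6. Equal portions of a gradient contain unequal numbers, so the richest fractions could be undercounted most, flattening or shifting the peak.

It follows that input must be matched. Count labelled vesicles by cytometry and take 1 × 10^7 per stain, combining sparse neighbouring fractions if necessary.

Matching still leaves the volume loss. At that input and 10 µg/mL antibody, 25 µL yields about a quarter of the percentage that 100 µL does, and twice the antibody adds nothing significant. Therefore stain in 100 µL at 10 µg/mL for 45 minutes at room temperature, unfixed, with matched isotypes.

Multiply each positive proportion by its fraction's total labelled count, and pool around the peak of that curve.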